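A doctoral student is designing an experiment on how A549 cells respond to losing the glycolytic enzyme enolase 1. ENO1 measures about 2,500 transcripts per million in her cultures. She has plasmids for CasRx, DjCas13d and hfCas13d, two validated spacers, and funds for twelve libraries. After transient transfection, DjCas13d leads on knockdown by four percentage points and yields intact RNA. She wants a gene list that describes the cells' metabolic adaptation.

Every Cas13d molecule activated by its target can also cut bystander RNAs. A knockdown profile therefore mixes true biology with collateral effects, which rise with both the amount of activated enzyme and that variant's tendency to cut bystanders.

Non-targeting guides activate nothing, so subtracting the control leaves the artifact in place, and replicates merely sharpen it. RNA integrity mostly reflects rRNA, which can look normal while DjCas13d shifts hundreds of genes. The procedure follows from these points.

1. Rank the target by abundance, because more target activates more enzyme. Regard the top 5% as risky, although no safe cutoff is established. ENO1 clearly qualifies.

2. Since abundance is fixed, change the variant. Choose hfCas13d, which usually depletes about as well and alters far fewer genes. This decision matters most and outweighs four points of knockdown. CasRx also has strong collateral activity. If depletion falls short, try other guides, since even weak DjCas13d activity can distort expression.

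3. Measure bystander loss before sequencing. Co-express an untargeted fluorescent reporter and, at 24 to 48 hours, calculate for each enzyme:

R = signal with targeting guide / signal with non-targeting guide.

An R reproducibly below one suggests collateral cleavage, as do extra bands below 28S rRNA. An R near one does not prove specificity.

4. Give all twelve libraries to hfCas13d, with four for each spacer and four for the non-targeting control.

5. Check whether reporter or Cas13d reads fell in targeted samples. If DjCas13d data at similar knockdown become available, distrust changes unique to them.

6. Confirm key hits without Cas13, for example by CRISPR interference, because extremely abundant targets can provoke collateral cutting even from hfCas13d.

The evidence covers few targets and cell lines, and other laboratories' results are mixed. She should use step 3 to check the ranking in her cells, and repeat it before moving to viral delivery or tissues.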